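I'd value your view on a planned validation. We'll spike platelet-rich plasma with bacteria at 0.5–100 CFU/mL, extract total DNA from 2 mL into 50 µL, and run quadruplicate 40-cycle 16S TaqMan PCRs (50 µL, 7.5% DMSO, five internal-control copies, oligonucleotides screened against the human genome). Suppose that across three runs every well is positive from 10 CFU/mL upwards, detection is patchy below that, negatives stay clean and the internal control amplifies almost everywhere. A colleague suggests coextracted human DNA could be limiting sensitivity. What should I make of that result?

I'd start by counting what reaches a well. At 10 CFU/mL, 2 mL contains 20 CFU, giving 0.4 CFU equivalents per microlitre of eluate with perfect recovery. Four wells can take at most 12.5 µL each, so assuming about 10 µL, each receives roughly four genomes' worth. At 1 CFU/mL that falls to 0.4, and at 0.5 CFU/mL over a third of the 2 mL samples would contain no CFU at all. Multiple 16S copies and multiple cells per CFU help, while extraction losses work the other way. Since 95% detection needs an average of about three amplifiable templates per well, I'd expect patchiness to begin about where you describe.

Could human DNA still be contributing? A large excess can divert primers or inhibit amplification, typically as it approaches microgram amounts per reaction, and sequence screening doesn't exclude that bulk effect. But platelets have no nuclei, and platelet-rich plasma has lost most of its leukocytes, so the load should be far below that from whole blood. More directly, five control copies amplify almost everywhere in these same extracts. Interference strong enough to cost much sensitivity should frequently knock out such a scarce control. An occasional failure is expected anyway, since about 0.7% of wells will receive no copy.

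I also wonder whether reagent-derived bacterial DNA could be flattering the detection rate, as it can with 16S assays. To do that it would have to appear regularly in the negatives, and those are clean across three runs.

So I'd take the result at face value: the assay detects the tested organisms consistently from about 10 CFU/mL, and the patchiness below that is what sampling very few templates produces. Human DNA is unlikely to be a meaningful limit, and I wouldn't add a depletion step. If you need more sensitivity, I'd process more plasma or put a larger share of the extract into each reaction.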